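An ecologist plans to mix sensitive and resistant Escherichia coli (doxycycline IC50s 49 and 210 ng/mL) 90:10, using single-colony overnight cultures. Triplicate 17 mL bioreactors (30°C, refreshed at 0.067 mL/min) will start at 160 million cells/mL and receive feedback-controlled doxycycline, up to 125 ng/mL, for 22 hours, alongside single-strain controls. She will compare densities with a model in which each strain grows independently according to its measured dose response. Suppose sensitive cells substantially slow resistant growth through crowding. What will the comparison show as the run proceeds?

The mixed cultures should follow the model fairly closely at first, then fall increasingly below its prediction, escaping drug control later than predicted or possibly staying contained for the whole run.

Initially, 90% of the cells are sensitive, so total density mainly reflects their response to doxycycline. Slowing the resistant minority makes little visible difference at this stage. However, the 125 ng/mL ceiling is well below the resistant IC50, so the model lets those cells keep more than half their drug-free growth rate. Taking that rate as roughly one per hour, they comfortably outpace dilution of about 0.24 per hour. Starting at 16 million cells/mL, they would reach the whole culture's initial density in roughly four to eight hours and keep rising. In the real mixture, the sensitive population maintained by the feedback slows that expansion, and the curves separate.

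Could new resistant mutants among the sensitive cells erase the gap? Cultures grown from single colonies should contain them only at very low frequencies, whereas about 270 million resistant cells are deliberately added to each mixed vial. Mutants would start orders of magnitude behind and face the same crowding, so they are unlikely to matter within 22 hours.

The single-strain controls should follow their predictions while uncrowded. Against that baseline, the mixture's delayed escape shows how much time competition from sensitive cells buys.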